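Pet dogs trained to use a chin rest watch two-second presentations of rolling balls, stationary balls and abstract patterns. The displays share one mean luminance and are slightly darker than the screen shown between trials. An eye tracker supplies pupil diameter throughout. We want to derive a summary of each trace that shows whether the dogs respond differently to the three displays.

The luminance step is identical across conditions, so write the baseline-corrected trace for category k as d_k(t) = L(t) + s_k(t), where L is the shared response and s_k is the stimulus-specific part.

Under this additive approximation, subtracting two conditions cancels L in any common window. Cutting the first second to remove L therefore gains little, and deletes whatever s_k did meanwhile, including any transient constriction.

Keeping everything is cheap. If traces coincide until t₀, averaging over the full duration T merely scales their mean difference by (T − t₀)/T. For t₀ = 0.35 s and T = 2 s, about four-fifths remains. Hence, score the onset-to-offset mean.

A dip and rebound can still cancel within that mean. So also fit d = a + bt over approximately 0.40-0.65 s and compare b within dogs. Negative values indicate constriction. These times are provisional human estimates, so confirm where canine pilot traces part.

Nothing in this derivation makes s_k perceptual, since it includes responses to contrast, colour and spatial frequency. That interpretation requires control displays matched on those properties.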